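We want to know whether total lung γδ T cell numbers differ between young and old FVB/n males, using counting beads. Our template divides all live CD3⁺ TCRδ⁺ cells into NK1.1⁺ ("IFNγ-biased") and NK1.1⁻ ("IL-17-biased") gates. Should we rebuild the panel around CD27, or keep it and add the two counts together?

Those gate names infer identity from a single antigen, and on a new genetic background an antigen can turn up on different cells. This one does. NK1.1 favours CD27⁺, IFNγ-biased cells in C57BL/6J, but CD27⁻, IL-17-biased cells in FVB/n lung. Anyone enriching IFNγ producers from your mice should therefore use CD27 without requiring NK1.1.

To distort a result, however, the reversal needs a question that depends on which gate a cell enters. Yours needs only the sum. Every γδ cell is counted once on one side or the other, and dividing them by CD27 would give the same total. Keep your panel, add the two counts, and report total γδ cells per lung.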